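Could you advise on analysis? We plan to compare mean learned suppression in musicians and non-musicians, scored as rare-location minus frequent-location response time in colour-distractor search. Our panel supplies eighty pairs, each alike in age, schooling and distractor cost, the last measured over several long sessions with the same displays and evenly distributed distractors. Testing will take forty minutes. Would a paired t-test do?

You are comparing groups on a score that a second trait can raise, which ordinarily gives the group with more of that trait an unearned lead. In fly intestines, for instance, a treatment that merely enlarges stem cells can seem to distort them, since big cells have wavier outlines. With suppression, the trait is capture: people who are slowed more have more to suppress, and so look like better learners. That is why such scores often need adjusting with distractor-absent trials.

For this to produce a group difference, however, one group must be more prone to capture. Your distractor cost is capture, measured thoroughly on the same displays, and it is already alike within pairs. The necessary imbalance is missing.

So yes, calculate each score from mean correct response times, run the paired test, and report the difference with its confidence interval.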